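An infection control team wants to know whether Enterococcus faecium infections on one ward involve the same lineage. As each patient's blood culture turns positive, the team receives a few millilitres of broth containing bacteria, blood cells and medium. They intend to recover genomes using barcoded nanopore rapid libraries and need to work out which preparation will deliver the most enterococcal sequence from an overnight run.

A bottle signals only after extensive microbial growth, so its DNA is usually mostly microbial already. Let T be total sequenced bases and h the human fraction. Untreated broth yields T(1−h) microbial bases.

Now suppose that host depletion removes all human DNA but leaves a fraction r of the throughput. It yields rT, making the gain r/(1−h). With h a little above one third, the ceiling is about 1.6-fold, and depletion loses whenever r is below 1−h. Depleted extracts can be impure enough to kill pores, driving r towards zero for the entire pool.

The preparation should therefore protect throughput. Extract 1–1.5 mL of broth, without pretreatment, using a kit that removes inhibitors, such as QIAamp BiOstic Bacteremia. Require A260/230 of at least 2.2 and A260/280 of at least 1.8. Otherwise, purify with 1.8× AMPure XP beads, and omit samples that still miss either value. Use 200 ng per barcode and subtract human reads during analysis.

The value of r is poorly established and depends on the protocol. To test yours, sequence split samples on separate flow cells and compare microbial bases per hour.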